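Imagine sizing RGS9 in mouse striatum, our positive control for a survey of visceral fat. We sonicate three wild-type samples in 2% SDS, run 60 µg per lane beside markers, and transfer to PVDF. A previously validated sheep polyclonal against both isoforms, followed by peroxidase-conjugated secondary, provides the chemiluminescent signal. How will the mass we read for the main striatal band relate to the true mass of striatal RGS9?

First we need to know which protein we are sizing. Striatum makes mainly the long isoform, RGS9-2, at about 77 kDa, whereas the short isoform, RGS9-1, at about 56 kDa, is chiefly retinal. Our antibody recognises both, but the gel separates them easily.

Could the main band be a cross-reacting protein? A polyclonal on 60 µg of lysate may give extra bands, and wild-type tissue alone cannot formally prove identity. To mislead us, though, another protein would have to outshine RGS9-2 in the tissue where it is most enriched, using an antibody that has already been validated. That is unlikely. The concern carries more weight for a faint or unexpectedly sized band in fat, where knockout tissue would be useful.

Could RGS9-2 migrate at the wrong position? In the cell it associates with Gβ5 and R7BP, but those interactions are noncovalent, and 2% SDS with normal sample preparation separates them. It is not a glycosylated or membrane-spanning protein, so those causes of large shifts do not apply. Its proline-rich tail or phosphorylation might slow it slightly, but probably by only a few kilodaltons, comparable to the error in reading the markers.

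We should therefore read a mass about equal to the true one, with the main band at roughly 75–80 kDa in all three samples, within the usual gel accuracy of around 5–10%. That band is a sound RGS9-2 reference for the fat survey.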